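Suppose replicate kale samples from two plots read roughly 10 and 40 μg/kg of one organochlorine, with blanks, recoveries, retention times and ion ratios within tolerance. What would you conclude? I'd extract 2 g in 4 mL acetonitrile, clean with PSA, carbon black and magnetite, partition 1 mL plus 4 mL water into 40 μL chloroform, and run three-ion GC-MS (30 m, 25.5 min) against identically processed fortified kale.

Extracting 2 g into 4 mL puts roughly 0.5 g of kale into the 1 mL aliquot. At 10 and 40 μg/kg, that carries about 5 and 20 ng of pesticide. Dilution with water strongly favours transfer of an organochlorine into chloroform, giving roughly 125 and 500 pg/μL in a nominal 40 μL. These levels are comfortably measurable by selected-ion GC-MS and far below solvent saturation.

The droplet volume deserves a check. Water dissolves roughly 8 mg of chloroform per mL, so 5 mL could take up a substantial share of the 60 mg added, while acetonitrile entering the droplet adds volume back. The final volume therefore need not be 40 μL. However, fortified kale undergoes the same partition, so this effect cancels in calibration. A vanishing or erratic droplet would have spoiled the recoveries and replicate agreement.

Kale compounds that survive clean-up could also be concentrated and overlap the pesticide peak. To create the difference between plots, an interferent would have to supply about three quarters of the larger signal, at the correct retention time and in the correct proportions on all three ions. That is unlikely after PSA and carbon have removed much of the acid and pigment load and the capillary column has separated the remainder. An overlap that large would ordinarily disturb the ion ratios. Matrix enhancement and losses onto carbon are shared by the fortified kale, and residual differences of perhaps tens of percent could not produce a fourfold contrast.

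The results support the presence of the organochlorine at roughly 10 and 40 μg/kg, with kale sampled from the second plot containing about four times as much as kale from the first.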